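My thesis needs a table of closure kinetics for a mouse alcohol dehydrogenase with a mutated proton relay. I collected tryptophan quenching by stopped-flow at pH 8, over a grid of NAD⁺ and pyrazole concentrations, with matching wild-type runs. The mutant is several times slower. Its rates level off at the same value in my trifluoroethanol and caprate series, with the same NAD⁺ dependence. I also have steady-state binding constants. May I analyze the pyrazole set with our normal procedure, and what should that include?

Yes, use the pyrazole set and analyze it normally. Trouble arises in relay mutants when proton loss after trap binding becomes the slowest event. Being first-order, it survives saturation and passes for slow closure. It gives itself away by making the rate depend on the trap's identity. Your three ligands reach the same limit although one forms an adduct, one merely deprotonates and one is already ionized. That places the slow event in the part of the pathway they share, so your assay is adequate.

1. Average replicate shots at each condition and fit an exponential to obtain k_obs. Inspect the residuals, and use conditions where both ligands are in excess over enzyme sites.

2. Fit the grid to k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), taking A as NAD⁺ and L as pyrazole. Leave out the K_ia term if the data cannot define it. If the rates are insensitive to pyrazole concentration, use k_obs = k_lim[A]/(K_A + [A]).

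3. Process wild type the same way, and calculate the mutant's relative k_lim and k_lim/K_A with uncertainties.

4. To separate closing from reopening, run a global fit of the raw traces by numerical integration. Include cofactor binding, closure, pyrazole binding and adduct formation, and let each enzyme form have its own fluorescence coefficient. The value of k_lim makes a sensible starting guess for closing, but report the fitted constant.

5. Calculate the dissociation constants implied by the fit and confirm that they are compatible with your steady-state values.

6. List k_lim, k_lim/K_A, k_close and k_open for both proteins, together with pH and temperature. Mark any constant that is poorly determined.

In the legend, say that the constants are estimates from a model in which pyrazole binds after closure, and mention the agreement with trifluoroethanol and caprate. You can complete the table from the data you already have.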